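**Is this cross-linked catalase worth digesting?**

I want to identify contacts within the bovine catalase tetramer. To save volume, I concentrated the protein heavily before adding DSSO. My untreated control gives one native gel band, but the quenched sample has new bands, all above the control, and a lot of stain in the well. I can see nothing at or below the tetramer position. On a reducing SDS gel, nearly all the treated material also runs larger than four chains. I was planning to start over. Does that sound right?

**Best answer:** Yes, start over. You have most likely linked tetramers to one another.

There is a situation in which rejecting a batch from its native gel is premature. After DSSO treatment, a weakly associated complex can come apart during the run and give smaller bands even though it was whole in solution. Those bands call for size-exclusion chromatography against an untreated control before you decide.

All your new species are larger than the starting complex, though, and they survive SDS and reduction. Separation during electrophoresis cannot account for that. With no visible tetramer left, there is also little for a column to rescue. Digesting this batch would mix contacts within tetramers with links between them, and the peptides would not tell you which were which.

Set up small reactions at lower protein concentrations with a range of DSSO amounts. Quench them, run them beside untreated catalase, and choose a condition that preserves the tetramer band without the upper ladder. Confirm by SDS gel that some linking occurred, then scale up at those concentrations. Leftover monomer on that gel is acceptable.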